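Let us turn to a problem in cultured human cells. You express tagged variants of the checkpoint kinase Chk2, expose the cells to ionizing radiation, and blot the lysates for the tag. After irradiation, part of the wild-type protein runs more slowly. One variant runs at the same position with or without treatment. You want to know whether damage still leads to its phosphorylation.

You cannot tell yet. A small phosphorylated fraction may give no visible shift, and your control proves only that wild-type levels are detectable. Immunoprecipitate the variant from plenty of lysate, then blot with both a phospho-specific antibody, here against threonine 68, and an anti-tag antibody. About 10 mg of protein suits fission yeast Chk1, but check the amount for your cells. Any reproducible induced band counts. Report no detectable phosphorylation at that site only if the band is absent, recovery matches wild type, wild type responds, and T68A and empty-vector controls are blank.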